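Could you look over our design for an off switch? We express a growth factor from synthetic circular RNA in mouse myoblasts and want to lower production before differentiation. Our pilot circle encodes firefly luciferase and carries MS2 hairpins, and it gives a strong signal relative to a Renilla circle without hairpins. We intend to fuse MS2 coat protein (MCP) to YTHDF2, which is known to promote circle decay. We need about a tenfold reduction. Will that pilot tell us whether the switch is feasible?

A YTHDF2-only pilot could wrongly suggest that the switch is too weak to be useful. Expect that protein to remove perhaps less than half the output, a rough guide drawn from plasmid-derived circles. Tethered CNOT7 or DCP1A can remove about nine tenths or more from synthetic circles, although their usual jobs concern tails and caps. Catalytic function is a poor guide, because inactive CNOT7 still represses and the decapping enzyme DCP2 may do nothing.

Make both MCP fusions as capped, tailed mRNAs, and treat your circles with RNase R. Seed 20,000 cells per well in a 96-well plate. The next day, transfect 75 ng of effector and 12.5 ng of each circle. At 48 hours, divide firefly/Renilla with each effector by firefly/Renilla with Flag-MCP, looking for 0.1 or less. Confirm that repression requires hairpins and that raw Renilla stays steady.

The evidence is narrow and comes from human cell lines, so establish dose and onset in your myoblasts. Then measure the growth factor itself, without assuming complete shutoff.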